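A fly geneticist might expect a hotter shock to switch on a heat-inducible replication gene more crisply. In fact, salivary gland nuclei begin copying DNA closer together after 35 °C than after 37 °C, probably because the greater heat blocks transcription and recovery is uneven.

Similarly, a chemist adding excess 1,3-diaminopropane to join polymer chains gets a material that softens at a lower temperature, probably because half-attached linkers curl into rings. In both cases, extra drive undermines the result.

**Worked case**

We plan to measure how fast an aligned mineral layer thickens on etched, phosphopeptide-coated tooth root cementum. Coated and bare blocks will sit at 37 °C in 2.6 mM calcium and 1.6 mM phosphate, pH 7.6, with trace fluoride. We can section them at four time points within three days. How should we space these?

The schedule presumes that strong forcing merely speeds the desired process, when it may favour another. Supersaturation takes the place of heat or linker, and crystal alignment that of synchrony or crosslinking. On enamel, such buffers can produce disorder despite fluoride and a capable template, probably by spontaneous precipitation. If cementum behaves likewise, we would be timing debris, and might dismiss the peptide.

Settle the medium before the schedule. Pilot coated and bare blocks in artificial saliva, changed daily, with the buffer as a comparison. Section at three and six days, when enamel shows early order and compact rods respectively. If the coating works, only coated blocks should develop an aligned layer in saliva. Spread the four points across that growth, extending beyond six days if the layer is still thin.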